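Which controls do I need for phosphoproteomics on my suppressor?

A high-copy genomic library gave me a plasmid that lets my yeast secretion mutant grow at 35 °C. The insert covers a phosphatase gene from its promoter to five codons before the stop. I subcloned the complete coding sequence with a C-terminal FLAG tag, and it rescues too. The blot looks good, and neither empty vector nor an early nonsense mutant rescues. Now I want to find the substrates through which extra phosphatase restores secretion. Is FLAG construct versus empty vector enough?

Your library insert has no stop codon for the phosphatase, so translation runs into the vector and probably adds a foreign tail. FLAG adds a tail too. Neither rescuing plasmid makes the normal protein, and you could end up cataloguing the effects of a mutant enzyme. Your blot shows expression, and your negative controls show that the product is needed, but none tests whether its altered end matters.

Before booking the mass spectrometer, do the following.

1. Sequence both insert–vector junctions and confirm the native start. Translate into the vector as far as the first stop, noting the residues lost and gained.
2. Amplify the complete gene from wild-type genomic DNA, with its own promoter and 3′ UTR, and put it in the same vector without a tag. This is the construct that matters most.
3. Spot it beside the library clone, the FLAG clone and empty vector on the same plates, since medium can affect suppression. Comparable rescue supports your dosage interpretation.
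4. If it fails, keep the candidate. Rebuild the exact library variant, and make a full-length version with an unrelated tail. Use the same promoter and 3′ UTR throughout.
5. If both rescue, an altered end matters but the particular tail does not. If only the library variant rescues, test the deletion and the extension separately. If the rebuilt variant fails, examine the rest of the original insert and the regulatory sequences it lacks.
6. Put known inactivating substitutions into a rescuing construct and the original plasmid. Loss of rescue with preserved protein levels shows that phosphatase activity is required, which a substrate search assumes.

Then run the proteomics with an allele that suppresses, its inactive counterpart and empty vector. If only altered versions suppress, include the untagged wild type as well, and attribute your findings to the exact allele. For now, your subcloning shows only that the FLAG fusion is sufficient.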